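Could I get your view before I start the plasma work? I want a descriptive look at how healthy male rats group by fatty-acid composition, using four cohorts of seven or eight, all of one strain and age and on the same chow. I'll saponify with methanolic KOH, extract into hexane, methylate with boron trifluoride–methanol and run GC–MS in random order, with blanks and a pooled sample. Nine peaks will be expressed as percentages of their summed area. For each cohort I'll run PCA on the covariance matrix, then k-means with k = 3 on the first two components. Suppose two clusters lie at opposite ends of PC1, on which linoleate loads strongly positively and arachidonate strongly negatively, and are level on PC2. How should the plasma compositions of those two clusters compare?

Covariance PCA gives most weight to the acids whose percentages vary most, so a few large peaks will probably drive the grouping. That would matter if you claimed that the clusters captured all nine acids equally. Here it doesn't disturb the reading: linoleate and arachidonate are both major components of rat plasma, and their unscaled loadings translate directly into differences in percentage points.

Because the percentages sum to 100, a rise in one large component also pushes the others down. This could produce much of the opposition between the two acids, so it limits claims about concentration or metabolism, but it leaves a description of relative composition intact.

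At the bench, make sure your method includes the usual acidification between saponification and hexane extraction, since potassium soaps would otherwise stay in the methanolic phase. I take that to be implicit in your summary, and very weak peaks in the first pooled sample would reveal its omission.

The cluster at the positive end of PC1 should have a higher proportion of linoleate and a lower proportion of arachidonate, and hence a lower arachidonate-to-linoleate ratio. The cluster at the negative end should show the reverse. For each acid, the difference between cluster means will be roughly its PC1 eigenvector coefficient multiplied by the gap in mean PC1 scores. Being level on PC2 means that the clusters don't differ along that pattern, so acids with small PC1 loadings should be similar unless later components separate them. Confirm this against the raw percentages, and read each cohort's loadings separately, since the axes and their signs can change. With three groups imposed on seven or eight rats, describe these two as the ends of a compositional gradient, which need not represent distinct metabolic types.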